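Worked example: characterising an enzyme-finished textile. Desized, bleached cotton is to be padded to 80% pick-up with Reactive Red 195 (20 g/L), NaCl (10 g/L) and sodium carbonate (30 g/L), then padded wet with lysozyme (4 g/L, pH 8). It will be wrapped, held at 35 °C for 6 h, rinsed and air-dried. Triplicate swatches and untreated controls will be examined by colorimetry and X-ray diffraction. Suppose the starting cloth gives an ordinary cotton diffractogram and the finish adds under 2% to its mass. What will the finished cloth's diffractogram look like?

Your diffractogram will respond mainly to ordered material in the bulk of the fibres. The method relies on there being enough crystalline substance to give reflections, which cotton supplies well and a thin dye and protein finish does not. The real question is whether the treatment changes the cellulose itself.

Six hours in alkali might suggest mercerisation, but conversion to cellulose II needs something like 10% or more sodium hydroxide to swell the crystallites. Your carbonate gives roughly pH 11 to 11.5, with hydroxide about a thousandfold lower, and the second padding will not raise that. The dye reacts with accessible hydroxyls on crystallite surfaces and in disordered regions, leaving the lattice intact.

A cellulase could alter apparent crystallinity by removing accessible cellulose, but lysozyme is adapted to the N-acetylated sugars of peptidoglycan. It has no meaningful activity on cotton and cannot enter its crystallites.

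The finish could add scattering of its own, but at under 2% of the mass, and largely disordered, it should contribute only a slight background. Rinsing removes the soluble salts that might otherwise give sharp peaks.

You should see essentially the same cellulose I pattern as in the untreated cloth. With copper Kα radiation, expect overlapping peaks near 14.8° and 16.5° 2θ, the main peak near 22.7°, and a weak one near 34.5°. There should be no new peaks or meaningful crystallinity change, although mounting may shift intensities slightly. The cloth will be plainly red, but diffraction will neither confirm nor exclude bound lysozyme.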